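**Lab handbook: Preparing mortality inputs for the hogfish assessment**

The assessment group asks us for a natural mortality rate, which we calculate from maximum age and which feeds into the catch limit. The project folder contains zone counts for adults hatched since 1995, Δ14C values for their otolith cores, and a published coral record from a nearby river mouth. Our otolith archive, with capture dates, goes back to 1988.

Most people would first accept whichever ages match the coral. However, corals can read above local fish, even beside rivers, so matching ages may be too young, inflating mortality.

1. Measure Δ14C in 25 to 30 archived otolith edges spanning three decades, because capture records date them independently.
2. Regress on formation date and compare slope and level with the coral, because location cannot predict the offset.
3. Calculate age error as −(coral − edges)/|slope|, since 5‰ extra hides roughly two years.
4. Check ages against the edge line before estimating mortality, because the catch limit inherits their bias.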